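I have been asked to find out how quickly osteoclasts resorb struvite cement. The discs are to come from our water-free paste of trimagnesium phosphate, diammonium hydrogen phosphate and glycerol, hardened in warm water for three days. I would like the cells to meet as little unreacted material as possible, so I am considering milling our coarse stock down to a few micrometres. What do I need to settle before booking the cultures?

My resorption rate will only describe struvite cement if the discs contain struvite. Fine milling nearly eliminates it from this paste in favour of dittmarite, and leaves no less unreacted powder. Limited water is the likeliest source of dittmarite, although fines might promote it either by obstructing water or by being more reactive after long milling. Coarse discs will still hold some dittmarite and around two fifths starting powder, which I must report. I will keep the powder near 13 µm and check a disc by X-ray diffraction before seeding cells.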